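Glance at a confocal image of a froghopper's jumping spring, and you might call everything blue resilin, the rubbery protein known for glowing blue. But the stiff cuticle around it glows blue too. Count all those pixels and you will tend to credit the insect with too much resilin.

Now take a mouse inner ear, stained with antibodies and made transparent in dibenzyl ether. After a week or two in that solvent, one pigmented tissue develops a far-red glow that passes for staining. Nobody knows why, but a control imaged on the first day gives no warning.

In both cases the specimen contributes light to the target's channel, and the ear shows that our own treatment can change how much.

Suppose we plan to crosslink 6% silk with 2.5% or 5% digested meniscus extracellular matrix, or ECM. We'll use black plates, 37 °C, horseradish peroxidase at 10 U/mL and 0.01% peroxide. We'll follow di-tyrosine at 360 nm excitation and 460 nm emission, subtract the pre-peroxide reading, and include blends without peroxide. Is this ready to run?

Di-tyrosine is our resilin, ECM is our cuticle, and the reaction, like the solvent, is a treatment that could alter the background. Neither parallel tells you which way, so here is a fact you have to learn. With enzyme and peroxide together, ECM fluorescence falls for about ten minutes, possibly through oxidative damage, and more peroxide deepens the fall. Both our references miss it. We risk understating crosslinking while the bright silk hides the loss.

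So add wells first. Run silk alone, and ECM alone at both concentrations, with identical reagents. Read at least every five minutes. Zero each ECM curve where the averaged trace bottoms out, and report the drop separately. From then onward, plot each blend beside the silk gain plus the ECM gain. Don't subtract ECM and call the remainder silk crosslinking, because a blend can exceed its components' sum.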